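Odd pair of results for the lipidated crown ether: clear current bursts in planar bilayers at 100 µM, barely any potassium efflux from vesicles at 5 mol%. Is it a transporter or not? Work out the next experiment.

It isn't established as a transporter yet. At 100 µM, a lipidated crown could easily produce bursts through detergent-like defects. However, the vesicle result could be a false negative, because potassium cannot leave unless another ion balances the charge.

The next experiment is to repeat the efflux at 5 mol% with and without FCCP, at about 0.1 mol%, in well-buffered, potassium-free external solution. Include FCCP alone and valinomycin plus FCCP as controls. In parallel, measure carboxyfluorescein leakage at both 5 mol% and 100 µM crown.

- Efflux that appears with FCCP, without dye leakage, indicates real potassium transport that was limited by charge balance.
- Dye leakage at 100 µM points to membrane disruption as the source of the bursts.
- If neither appears while valinomycin works, suspect poor insertion and repeat with the crown mixed into the lipid film. If your stock was aqueous, also try DMSO, since some self-associating amphiphiles transport from DMSO stocks but look inactive from plain water. That may not hold for your crown, so compare both with solvent blanks. If these also fail, call it inactive in these vesicles.

Bear in mind that the original doses may be far apart: at 0.1 mM lipid, 5 mol% is only 5 µM.

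Should you return to the bilayer, use matching lipids and 1 to 10 µM compound, with a solvent blank. Reproducible conductance steps and a potassium-selective reversal potential in a KCl gradient would support a channel, whereas erratic bursts only at high concentration suggest defects.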